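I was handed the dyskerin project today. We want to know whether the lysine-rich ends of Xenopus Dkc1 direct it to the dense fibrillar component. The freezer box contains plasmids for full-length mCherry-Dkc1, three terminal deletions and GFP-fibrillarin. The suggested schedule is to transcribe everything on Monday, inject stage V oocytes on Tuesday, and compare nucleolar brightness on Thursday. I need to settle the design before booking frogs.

I can only score lost targeting if the whole protein accumulates, and in oocytes I expect it won't. Their nucleoli are already built. Tagged Dkc1 gets into the nucleus without detectably concentrating in them, even though Gar1 and Nhp2 manage it. Presumably the old dyskerin stays put in its complexes, leaving few vacancies. All four constructs could look equally negative beside a perfect fibrillarin control.

So I'll book frogs for embryos, where cells keep making complexes and Dkc1 does accumulate. I'll inject the full-length mRNA first, trying 100–500 pg at the two-cell stage with GFP-fibrillarin, and keep the lowest dose I can see clearly. The next day, after gastrulation, I'll subtract background and divide nucleolar by nucleoplasmic intensity.

Only when that ratio is clearly above one will I add the deletions, having checked that they spare the partner-binding sites. Those sites need separate mutants.

The oocyte evidence is thin, and the exchange explanation is unmeasured. A spare dish of oocytes given the full-length mRNA will let me check the failure myself.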